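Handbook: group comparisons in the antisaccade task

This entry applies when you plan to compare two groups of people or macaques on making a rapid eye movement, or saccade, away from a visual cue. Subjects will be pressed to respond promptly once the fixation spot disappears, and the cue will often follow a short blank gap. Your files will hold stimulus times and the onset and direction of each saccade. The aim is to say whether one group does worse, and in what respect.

Most people begin with percent correct. That shows whether overall performance on a fixed task differs, but it cannot show how. In macaque gap tasks and urgent human tasks, saccades launched about 100 ms after the cue are wrong more often than right, while later ones soon become accurate. Merely answering earlier can therefore lower a group's score.

1. Collect early as well as late responses, because the curve needs both. Turn fixation off after 1,000 ms and show the cue for 100 ms at an unpredictable location. For macaques, mix no-gap trials with 100 ms gaps and occasional 200 ms gaps. For people, use 0–350 ms gaps and a deadline 450 ms after fixation offset.

2. Calculate processing time, which is saccade onset minus cue onset, since this is how long the cue had to act. Retain fast guesses. Pilot until values span 0–300 ms, and allow several thousand trials per subject to fill the bins.

3. Mark first saccades within 45° of the goal as correct and within 45° of the cue as errors. Tabulate other directions separately so that chance stays at 0.5.

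4. Graph correct / (correct + errors) against processing time, using sliding bins of 40 ms for individuals or 20 ms for pooled data. Not every lab gets the same result, so this graph is your evidence for what your task does.

5. Find each group's plateau, because only errors there count as lapses. If accuracy is still rising at the longest times, hold off counting. The first remedy to try is a longer deadline with sampling beyond 300 ms.

6. Choose the summary. When almost all responses sit on the plateau, timing has little effect, so use the average. Otherwise, fit the maximum of a sigmoid falling from 0.5 and a rising sigmoid. Report dip depth, time to 75% correct and plateau height, with confidence intervals from resampling trials.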